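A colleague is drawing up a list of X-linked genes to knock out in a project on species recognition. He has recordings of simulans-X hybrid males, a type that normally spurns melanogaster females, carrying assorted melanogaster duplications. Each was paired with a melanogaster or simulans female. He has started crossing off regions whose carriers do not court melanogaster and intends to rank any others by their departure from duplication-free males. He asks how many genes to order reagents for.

These recordings cannot support that order yet. A segment can alter preference without making pure melanogaster females acceptable, so he may be discarding the right genes. His ranking would also reflect the generally weak courtship of duplication carriers.

He should rescreen with F1 hybrid females, which males reject less firmly, alongside simulans females. For each line, he should subtract the fraction courting simulans from the fraction courting F1 females, then prioritize regions with repeatable positive differences that other lines lack. The remaining regions stay unresolved, because duplications cannot reveal recessive donor alleles.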